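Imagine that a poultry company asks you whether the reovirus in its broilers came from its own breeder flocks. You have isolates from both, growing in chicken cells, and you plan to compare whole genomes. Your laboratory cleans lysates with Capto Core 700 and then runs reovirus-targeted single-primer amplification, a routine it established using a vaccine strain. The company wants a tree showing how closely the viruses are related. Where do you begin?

Deplete the chicken rRNA before you reverse transcribe. Add DNA probes for 18S, 28S and mitochondrial RNAs to your extract, then use RNase H, DNase I and a bead cleanup. Why? Because resin and amplification leave only about one to five reads in a hundred viral for field isolates, however well an adapted vaccine strain performs. Your tree would rest on patchy genomes. With depletion, usually more than half are viral. That estimate has a slim evidence base, so map some trial reads from your own flocks' isolates before committing the run.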